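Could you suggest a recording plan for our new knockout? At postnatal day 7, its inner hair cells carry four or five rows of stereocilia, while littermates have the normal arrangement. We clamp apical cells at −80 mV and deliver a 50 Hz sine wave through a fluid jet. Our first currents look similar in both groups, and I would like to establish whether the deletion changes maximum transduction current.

That similarity could hide a larger knockout current. Bundles with extra rows can move poorly, probably leaving channels unopened, and a stronger sine wave may split them before recruiting everything. Use an excitatory offset in both genotypes.

1. Program five cycles at 50 Hz, a 100 ms step toward the tallest row, and five identical cycles. Rest several seconds between sweeps.
2. In pilot cells, try the second burst during and just after the step, then fix the timing.
3. Raise the sine wave until current levels off, staying below drives that separate rows.
4. Hold that amplitude. Start the step near a quarter of peak drive, increasing cautiously until the second response stops growing.
5. Report each burst's mean peak-to-peak current and R = I2/I1. Values above one suggest missed current. The largest reproducible response estimates the maximum, or a lower bound if unsaturated.

Confirm that channels still close during any held offset. Finally, repeat a small stimulus and discard sweeps following splitting or lasting current loss. Evidence is limited and these settings are provisional, so check that omitting the step abolishes the gain.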